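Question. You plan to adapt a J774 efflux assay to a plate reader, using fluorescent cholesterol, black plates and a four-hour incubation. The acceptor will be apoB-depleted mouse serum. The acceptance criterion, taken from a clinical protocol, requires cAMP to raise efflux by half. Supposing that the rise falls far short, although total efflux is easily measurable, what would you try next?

Model answer. The pass mark was established on one kind of sample and is being imposed on another. Such thresholds assume the original sample's makeup, so they demand too much wherever the relevant ingredient is scarcer. Cell biologists meet a related problem when a respiratory inhibitor dose set in human cells underperforms in mouse cells, possibly because its binding site differs.

This criterion assumes the substantial ABCA1 contribution seen with human serum. It could make a working assay look broken, and waste weeks on new cells and reagents.

In the radiolabel assay with mouse serum, ABCA1 supplies only about 1 percentage point (range 0–2) of the 10–12% total, perhaps because lipid-poor HDL is scarce. Fluorescent cholesterol may give different numbers, so the same explanation needs checking here. Next, run lipid-free apoA-I alongside the serum, on cells given 16–18 hours with or without 0.3 mM cpt-cAMP. If induction works, efflux to apoA-I should rise severalfold. If it does not rise, investigate the cells and label. If it does, accept the small serum increment, and use its pilot variation to set well numbers and a criterion for mouse samples.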